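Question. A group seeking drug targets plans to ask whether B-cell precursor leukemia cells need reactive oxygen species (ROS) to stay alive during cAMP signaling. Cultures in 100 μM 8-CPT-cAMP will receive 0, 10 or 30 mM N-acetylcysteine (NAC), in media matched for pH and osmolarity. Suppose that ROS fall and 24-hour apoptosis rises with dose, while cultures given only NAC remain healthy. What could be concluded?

Model answer. Acid or osmotic stress from so much NAC is the familiar criticism, but the media are matched for both.

The weaker point is that a single compound's effect is being equated with the role of the thing it removes. Compounds can disturb neighboring processes that feed the same measurement, and the comparison then reports their sum. In lake water, for instance, an inhibitor of methane-making microbes can also stimulate methane production, possibly by photosynthetic bacteria, so its net effect doesn't measure those microbes.

Here a side action that promoted death would make ROS look essential, sending the group after the wrong target. Dose dependence wouldn't distinguish the explanations, since both actions could grow with dose. In fact, NAC with 8-CPT-cAMP is lethal to these cells, whereas ascorbate scavenges ROS without that killing. The cAMP sensor EPAC and sustained calcium probably contribute, although the analog's own chemistry may matter. Healthy NAC-only cultures say nothing about a toxicity that requires both compounds.

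The group could conclude only that the mixture is toxic. They should repeat with 100 μM ascorbate, added an hour before the agonist, comparing death with vehicle, each compound and both together. They should measure ROS with CellROX Green, using 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate, as a control. If ascorbate suppresses ROS in agonist-treated cells and those cells survive, that argues against the proposed need for ROS.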